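How much of a sample is still there when I finally measure it? I have been reading about two awkward cases. In mildly heated yeast, a protein can form visible clusters yet be missing when those clusters are spun out of broken cells. It probably lets go during cell breakage, while sturdier marker proteins hold on.

The other concerns a kinase stalled on its substrate. Isolating the pair on beads probably removes a bound ADP molecule that acts as a brake, so the regulators that lift the brake seem unnecessary. In both cases, the preparation apparently takes something loosely held, and the loss passes for biology.

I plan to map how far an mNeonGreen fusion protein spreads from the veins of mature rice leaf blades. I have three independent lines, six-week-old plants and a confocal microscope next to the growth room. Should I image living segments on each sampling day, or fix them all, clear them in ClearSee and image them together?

The second route puts days of soaking between the leaf and the measurement. A treatment meant to remove one thing can take others that are poorly secured. Clearing would be my cell breakage, and the fusion's fluorescence my vulnerable passenger. The faint edge of its range would probably disappear first, so I would underestimate the spread.

Crosslinking rescues the yeast protein, which tempts me simply to fix for longer. Here the match fails, because survival in cleared rice depends on the particular protein. Three hours of fixation under cycled vacuum preserves mClover3 if the surface is scraped first, but neither scraping nor overnight fixation adequately preserves mNeonGreen.

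I will image live. I will scrape the upper surface of a 4 cm segment two or three times with a razor, transfer it to PBS, and mount it with the scraped face towards the objective.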